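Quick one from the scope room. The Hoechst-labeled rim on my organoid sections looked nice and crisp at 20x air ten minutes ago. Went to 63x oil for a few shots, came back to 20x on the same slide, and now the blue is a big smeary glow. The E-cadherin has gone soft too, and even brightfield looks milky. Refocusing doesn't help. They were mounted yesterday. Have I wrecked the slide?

Your slide is almost certainly fine. There's most likely immersion oil left on the coverslip, and the 20x air objective is now looking through it or has picked some up. That blurs every channel, including brightfield, which dye diffusion or bleaching wouldn't do.

1. Lower the stage or retract the objective and remove the slide. Look at a clean slide that has never been oiled at 20x. If it's crisp, only your coverslip needs cleaning. If it's milky too, there's oil on the objective.

2. Blot the oil off your coverslip with lens tissue, then wipe gently with fresh tissue dampened with ethanol or isopropanol. Avoid pressing or pushing sideways, since day-old mountant may still be soft, and keep solvent off any nail polish seal.

3. If the 20x is oily, blot it with lens paper, then make single passes with fresh pieces moistened with your facility's approved cleaner. It often takes several. Ask the facility staff if the haze persists, as recessed front lenses are awkward to clean.

4. Recheck your section. If it's still soft while the clean slide looks sharp, tilt it under a light to look for a remaining oil film. Also check whether the 63x nudged the coverslip, drawing air or oil underneath. If so, soak the coverslip off in PBS and remount, assuming your mountant is aqueous.

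Once it's clean, the rim should look as it did before, perhaps a little dimmer where you took the 63x shots. Next time, take all your 20x images before adding oil, and save the stage positions so you can revisit them at 63x.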